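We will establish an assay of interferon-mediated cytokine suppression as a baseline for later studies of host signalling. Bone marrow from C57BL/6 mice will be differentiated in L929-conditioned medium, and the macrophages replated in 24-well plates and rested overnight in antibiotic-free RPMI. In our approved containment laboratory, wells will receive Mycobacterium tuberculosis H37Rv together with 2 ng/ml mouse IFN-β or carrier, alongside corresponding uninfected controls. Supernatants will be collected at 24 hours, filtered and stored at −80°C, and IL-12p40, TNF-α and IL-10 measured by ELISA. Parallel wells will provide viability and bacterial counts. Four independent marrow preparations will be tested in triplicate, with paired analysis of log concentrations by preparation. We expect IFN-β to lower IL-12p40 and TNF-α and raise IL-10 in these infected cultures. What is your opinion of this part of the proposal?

The ingredient I would examine first is the L929-conditioned medium, because it supplies more than M-CSF. It can contain some type I interferon, which might prime the macrophages and narrow the difference between carrier and added IFN-β. However, replating and resting in RPMI removes most soluble carryover, and both arms share the same history. H37Rv also induces endogenous interferon, but that takes hours to build, whereas your dose, roughly tens to thousands of units per millilitre depending on the product, is present from the start. The pathway is unlikely to be saturated already.

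Filtration is the next candidate, since membranes can adsorb cytokines as well as remove bacteria. That could lower absolute concentrations, particularly for scarce IL-10. Yet every supernatant receives the same handling, and proportional losses cancel in paired log comparisons. Adsorption could distort the size of a difference near the detection limit, but it is unlikely to reverse its direction. The same reasoning covers a single freeze and thaw.

A protein carrier could bring trace endotoxin, but it is matched between arms, and the uninfected wells would reveal meaningful stimulation. Antibiotic retained from differentiation could inhibit the bacteria, which your antibiotic-free rest limits. IFN-β itself could increase macrophage death or alter bacterial load, making lower secretion look like regulation. Your parallel viability and bacterial counts address both possibilities, and a rise in IL-10 alongside falls in the other two cytokines would be hard to explain by cell loss alone.

The expected pattern also makes mechanistic sense. IFN-β promotes IL-10 in stimulated macrophages, and IL-10 restrains IL-12p40 and TNF-α. The TNF-α effect may be smaller, because some accumulates before that feedback develops, but 24 hours should capture the divergence.

I would go ahead as planned. I am fairly confident that the risk of these materials or steps producing a misleading result is low, and I am surer of the direction of the three changes than of their size.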